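A hasty reader, finding no viral small RNAs in a mosquito cell culture, would declare it clean. Yet such cultures can carry a persistent densovirus. The sequences appear only if the cell's silencing machinery processes viral RNA, and it probably leaves some infections alone.

Tadpoles invite a similar error. Their sight is tested by whether they follow a rotating pattern, but recently fed animals often lie still, probably from satiety, and can be scored as blind. Both tests demand a further event beyond the one being studied.

Consider a worked case.

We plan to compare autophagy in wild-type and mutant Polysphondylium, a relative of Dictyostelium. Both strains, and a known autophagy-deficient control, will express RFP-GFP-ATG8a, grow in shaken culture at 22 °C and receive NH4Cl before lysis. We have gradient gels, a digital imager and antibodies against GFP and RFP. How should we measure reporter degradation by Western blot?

Degradation has to be inferred from a surviving product, and making any particular product may take additional steps. Where those steps fail, active samples look inactive. The customary product, free GFP, requires both delivery to the lysosome and separation from RFP. That separation is to autophagy what RNA processing is to infection, or swimming to sight. Without it, all three strains would score near zero and a defect would be hidden.

In NH4Cl-treated Dictyostelium, this reporter can lose ATG8a and remain as intact RFP-GFP, about 54 kDa, with no detectable free GFP. In a relative this is only a suspicion, so identify the product first. Starting with two successive two-hour treatments of 100 mM NH4Cl, run wild type beside the deficient control, including untreated samples. Keep 20–100 kDa on the blot and probe with both antibodies. Joined fluorophores should react with both near 54 kDa, and free GFP only with anti-GFP near 27 kDa. Count whichever fragments weaken in the deficient control, dividing their anti-GFP signal by the sum of those fragments and the 70 kDa full-length reporter.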